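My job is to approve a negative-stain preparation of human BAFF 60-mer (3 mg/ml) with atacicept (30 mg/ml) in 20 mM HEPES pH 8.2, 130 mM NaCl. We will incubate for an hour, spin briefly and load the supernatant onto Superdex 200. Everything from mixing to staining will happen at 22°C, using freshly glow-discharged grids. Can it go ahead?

I pause at keeping only the supernatant, since a product that turns insoluble gets thrown out with the dirt. This pair does exactly that on ice. Nearly all the complex lands in the pellet, which then needs warming and room-temperature chromatography.

But that takes cold, and our sample stays at 22°C throughout. The mixture is soluble there, so the complex will be in the liquid we load. I'll approve the plan as written: spin, inject the supernatant, collect the early peak ahead of free receptor, dilute to about 20 µg/ml and stain with 2% uranyl formate.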